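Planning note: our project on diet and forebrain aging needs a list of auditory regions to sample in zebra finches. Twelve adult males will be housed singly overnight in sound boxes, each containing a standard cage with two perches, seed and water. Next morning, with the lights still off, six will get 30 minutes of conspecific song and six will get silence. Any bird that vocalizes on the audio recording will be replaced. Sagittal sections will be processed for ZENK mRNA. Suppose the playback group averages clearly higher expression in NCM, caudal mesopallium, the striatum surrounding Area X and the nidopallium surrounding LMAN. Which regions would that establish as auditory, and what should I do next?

ZENK tells me that neurons were active, without telling me why. The playback contrast therefore captures hearing song plus anything else the song makes a bird do. Overnight isolation should let handling-induced expression subside, and thirty minutes suits the mRNA, so neither background nor timing worries me. Replacing birds that vocalize also deals with singing and calling back.

A silent bird can still move, though. Each male has two perches and room to hop, turn and flutter, and another male's song could rouse him while the controls stay asleep. Darkness should reduce movement considerably, but it does not guarantee stillness, and audio screened for vocalizations will not establish that the groups moved equally.

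Does that matter for these particular regions? NCM and caudal mesopallium receive input through the Field L auditory pathway, so induction there has an independent anatomical basis. The striatum around Area X and the nidopallium around LMAN lie outside that core pathway, in territory that can express ZENK with body movement. Those are just the places I would expect to light up if playback made birds restless. They might respond to sound, but a higher group mean fits both explanations, and adding birds would not separate them.

The distinction matters downstream, because diet and age could both alter activity, and I might misread that as auditory decline. Since the birds have yet to be run, I can record movement cheaply without turning on the lights. Expression that persists in motionless listeners would support an auditory response, whereas expression tracking movement in both groups would undermine it.

I would confidently list NCM and caudal mesopallium as auditory. The two anterior regions would remain unestablished, because movement is a real though unproven risk. Next I will run the playback with infrared video and score movement, leaving those regions off the list unless still playback birds exceed equally still controls.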